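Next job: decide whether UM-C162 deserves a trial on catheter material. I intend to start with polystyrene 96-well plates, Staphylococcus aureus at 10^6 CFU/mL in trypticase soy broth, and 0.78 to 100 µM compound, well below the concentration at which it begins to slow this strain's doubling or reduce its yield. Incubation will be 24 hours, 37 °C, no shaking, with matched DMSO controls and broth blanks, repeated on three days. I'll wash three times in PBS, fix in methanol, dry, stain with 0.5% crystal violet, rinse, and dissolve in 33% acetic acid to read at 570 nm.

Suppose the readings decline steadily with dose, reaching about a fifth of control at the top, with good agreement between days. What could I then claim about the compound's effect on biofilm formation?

Crystal violet reports the cells and matrix that remain attached after washing, so the first question is whether less stain could simply mean less growth. To explain an 80% fall, growth would have to be substantially impaired. These concentrations are well below those that affect either doubling or yield in this strain, and 24 hours gives an inoculum of 10^6 CFU/mL ample time to reach stationary phase. Growth inhibition is therefore an unlikely explanation.

A second possibility is that treated cells still build a biofilm, but one that comes away more easily in the three PBS washes. Random washing damage would not produce a steady dose response on three separate days, and the matched DMSO controls account for the solvent. A dose-dependent weakening of attachment could contribute, but that would itself be an antibiofilm effect. It leaves the mechanism open without undermining the result. Direct interference with the dye is also unlikely to approach a fivefold change, since free compound is washed away and the wells are treated with methanol before staining.

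The supported claim would be that UM-C162 inhibits biofilm formation by this S. aureus strain in a dose-dependent manner, reducing adherent biomass on polystyrene by about 80% at 100 µM after 24 hours in static broth, at concentrations that do not inhibit growth. A half-maximal concentration can be estimated from the blank-subtracted curve. The result would not identify whether attachment, matrix production or accumulation is affected, nor show killing or removal of established biofilm. It would justify the catheter trial, ideally using plasma-conditioned material and viable counts of attached cells, because host proteins provide attachment sites that bare polystyrene lacks.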